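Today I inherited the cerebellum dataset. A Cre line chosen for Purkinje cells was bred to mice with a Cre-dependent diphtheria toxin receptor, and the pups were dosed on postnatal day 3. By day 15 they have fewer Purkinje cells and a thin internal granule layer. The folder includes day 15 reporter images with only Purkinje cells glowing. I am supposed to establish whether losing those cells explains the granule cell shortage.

What I need first is a picture of day 3. Dim label in granule precursors could have vanished by day 15 without the recombination being undone, and a trace of receptor might have killed them. I will cut day 3 reporter brains and inspect the external granule layer, deep nuclei and brainstem.

I also want dosed pups from each day up to 15, stained with TUNEL and Iba1. Looking just after injection and again at the end could skip the entire episode of death. I have no trustworthy timing for this line until I measure it.

Then I will count all layers in fixed-width strips from matched lobules. Each result becomes 100 × ablated / control, with dosed Cre-negative siblings as the denominator. My specificity check must be a cell type lacking label on day 3.

Should an extra population turn up, two lesions will test the explanation. Removing Purkinje cells without this driver ought to reproduce the shortage, while removing only the extra population ought not to.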